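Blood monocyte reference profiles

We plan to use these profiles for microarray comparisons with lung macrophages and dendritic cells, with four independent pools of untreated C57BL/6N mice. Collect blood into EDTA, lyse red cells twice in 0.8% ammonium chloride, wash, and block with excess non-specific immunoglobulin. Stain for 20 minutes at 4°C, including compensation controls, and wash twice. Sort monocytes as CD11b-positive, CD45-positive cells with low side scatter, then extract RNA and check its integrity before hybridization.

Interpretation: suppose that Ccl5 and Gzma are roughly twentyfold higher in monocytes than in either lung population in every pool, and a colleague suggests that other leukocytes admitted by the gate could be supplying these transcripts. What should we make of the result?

The question is which other blood cells satisfy this gate. CD45 marks all leukocytes, low side scatter excludes most granulocytes, and CD11b excludes most B and T cells. Mature mouse natural killer cells, however, are CD11b-positive with low side scatter, and nothing in the panel removes them.

Their likely contribution is large. They circulate in numbers of the same order as monocytes and could make up, roughly, a tenth or considerably more of the sorted cells. Ccl5 and Gzma are among their most abundant transcripts, whereas resting monocytes express little of either. If their expression were several hundred times the lung level, about 5% contamination would produce a twentyfold difference. Agreement among pools offers no protection, because the same gate admits the same cells each time, and neither compensation nor RNA integrity tests cell identity.

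The colleague is very probably right: the result most likely reflects natural killer cells and should not be reported as a monocyte signature. The arrays should be checked for Ncr1, Klrb1c, Nkg7 and Prf1, and the gate restained for NK1.1. The reference should be sorted as CD115-positive, CD11b-positive cells, excluding NK1.1, CD3, CD19 and Ly6G, after which most of the Ccl5 and Gzma excess should disappear.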